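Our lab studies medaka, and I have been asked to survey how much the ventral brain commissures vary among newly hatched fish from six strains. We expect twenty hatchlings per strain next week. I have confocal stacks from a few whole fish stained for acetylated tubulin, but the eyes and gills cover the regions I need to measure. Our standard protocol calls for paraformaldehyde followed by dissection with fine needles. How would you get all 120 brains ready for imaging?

Images of ventral commissures come from brains that have been fixed, freed from the head and stained whole, and freeing them is the laborious part. At around five minutes apiece, yours would cost ten hours of needle work.

In larval zebrafish, trichloroacetic acid (TCA) fixation followed by collagenase releases a whole batch of brains together. TCA precipitates proteins without cross-linking them, which probably keeps connective tissue digestible. I cannot promise that this transfers to medaka, so run a pilot before committing the survey fish to any fixative.

1. Prepare PBST, which is phosphate-buffered saline (PBS) containing 1% Triton X-100.
2. Anesthetize spare hatchlings and fix them in 2% TCA in PBST for several hours at room temperature. Rinse repeatedly in PBST.
3. Rock three groups in 1 mg/mL collagenase in PBS for 10, 15 and 20 minutes. Begin at room temperature, since the best temperature and enzyme type are unsettled.
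4. End each digestion with several PBST rinses, doing so early if the fish begin to disintegrate.
5. Swirl them gently in a Petri dish of PBST and pick out the brains, which may trail a spinal cord.
6. Block for one hour in PBST containing 5% normal goat serum and 2% bovine serum albumin.
7. Incubate overnight at 4°C in anti-acetylated tubulin at 1:1,000. Wash, then give the secondary another night at 4°C at 1:500.
8. Wash and mount in PBS in a well cut from layered electrical tape, sliding the coverslip to roll the ventral surface into view.

Count intact brains per starting fish, and shorten digestion if you get fragments. Inspect the commissures by fluorescence, because TCA leaves bright-field anatomy indistinct. It also preserves some antigens poorly, so check any additional antibody against paraformaldehyde-fixed controls. If the pilot gives whole brains with unbroken commissures, process all six strains that way. Otherwise, keep your needle protocol.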